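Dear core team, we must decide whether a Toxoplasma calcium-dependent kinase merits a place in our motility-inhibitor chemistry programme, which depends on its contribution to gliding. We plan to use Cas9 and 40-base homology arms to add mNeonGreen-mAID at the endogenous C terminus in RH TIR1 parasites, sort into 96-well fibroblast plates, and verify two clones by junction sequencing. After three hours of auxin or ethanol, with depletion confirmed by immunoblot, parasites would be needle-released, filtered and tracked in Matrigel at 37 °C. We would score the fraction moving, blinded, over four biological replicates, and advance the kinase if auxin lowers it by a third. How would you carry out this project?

Splitting each clone between auxin and ethanol holds genetic background and handling constant, so needle damage, filtration and Matrigel variability should affect both arms similarly. Three hours of treatment is short enough to limit secondary effects on replication, and mechanical release avoids selecting only parasites that can still egress. Recovery of the protein after release should be limited over a brief tracking period.

The weaker assumption is that the ethanol arm represents normal kinase function. These kinases end in a calcium-binding regulatory domain that must rearrange to activate the enzyme, and you are attaching a bulky fusion next to it. The tag could impair activation, or the degron could lower abundance without auxin. If gliding is already compromised, depletion may remove little additional movement, and you could reject a useful target. Both clones would share this defect, while junction sequencing and an immunoblot showing depletion would look satisfactory. Recovering viable clones is only partly reassuring, since a kinase can contribute to gliding without being essential for growth.

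The arms also differ in exposure to auxin itself. It is generally well tolerated by Toxoplasma, so I consider this the smaller risk, but any direct effect on movement would count towards your one-third threshold. Residual kinase after depletion could hide a contribution too, although your immunoblot gives a reasonable check on that. Scoring the fraction moving could miss a pure speed defect, but it suits a programme aiming to stop gliding.

I would proceed with one addition: run the untagged RH TIR1 parent, with auxin and with ethanol, alongside the clones. If the ethanol-treated clones move like the parent and the parent is unaffected by auxin, I would be fairly confident applying your threshold. If the clones already move poorly, treat a small auxin effect as inconclusive rather than as grounds for dropping the kinase.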